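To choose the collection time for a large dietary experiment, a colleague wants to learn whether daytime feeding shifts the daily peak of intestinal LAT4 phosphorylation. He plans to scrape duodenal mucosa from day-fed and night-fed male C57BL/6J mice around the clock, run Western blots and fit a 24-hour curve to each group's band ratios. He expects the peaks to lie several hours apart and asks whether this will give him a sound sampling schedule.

The schedule depends on measurable bands, and the proposed harvest puts those at risk. Scraped mucosa can yield LAT4 so degraded that phosphorylation cannot be quantified, and curve fitting cannot recover that information. Practical experience favors washed, EDTA-released villi, whose blots can show daily changes. This is not a like-for-like contrast, and its cause is unknown, but villi are the best bet.

He should open each duodenum lengthwise at room temperature and gently remove contents and mucus, leaving the lining attached. The rest of the isolation belongs at 0–4°C, using calcium- and magnesium-free PBS, with protease and phosphatase inhibitors added at collection and again at lysis.

Pieces of 1–2 cm get three vigorous 10-second washes, each in 20 mL PBS, followed by 30 minutes of slow rotation in PBS plus 2 mM EDTA. After discarding that solution, he should add 20 mL PBS, invert five times gently and collect the supernatant, then repeat with 15 forceful inversions. Fractions containing villi are pelleted for five minutes at 1,500 rpm, resuspended in PBS and pelleted for three minutes at 1,000 rpm.

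Lysis takes two five-second bursts of sonication in 200 µL of 200 mM mannitol, 80 mM HEPES and 41 mM KOH at pH 7.5. A 15-minute spin at 2,000 × g clears the lysate, and an hour at roughly 100,000 × g brings membranes down from the supernatant. These are resuspended in 30 µL of that buffer and snap-frozen for storage at −80°C. Each lane receives 15 µg protein, incubated beforehand in reducing Laemmli buffer for 20 minutes at room temperature.

With antibody specificity confirmed against knockout tissue, he can fit his curves to (phosphorylated LAT4/actin)/(total LAT4/actin). I recommend budgeting the extra tissue and labor, and choosing the collection time from villus blots.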